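Microscopists tend to assume that overlap in a super-resolution image settles where a protein lives. However, the membrane pits called caveolae often adjoin pits coated with clathrin, and a protein on a clathrin rim can appear caveolar. Randomised controls miss this because shuffling positions destroys the natural adjacency.

Ecologists meet something similar when they use extracts of whole ants to list the bacteria on the body surface. Nearly identical gut bacteria enter the same tube, lengthening the list of supposed hosts. In each case, one compartment receives credit for its neighbour's contents.

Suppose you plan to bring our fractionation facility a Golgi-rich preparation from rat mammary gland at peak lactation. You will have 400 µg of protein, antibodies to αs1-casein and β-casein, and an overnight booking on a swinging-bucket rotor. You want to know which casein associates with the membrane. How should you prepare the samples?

A membrane fraction can mix compartments just as an image or a crushed ant does. The casein-filled lumen is the gut in this comparison, and whatever remains of it will exaggerate binding. We cannot dissect it away, so extraction must both open the organelles and disperse their contents.

We advise against the customary carbonate at pH 11.2. Even supplemented with saponin, DTT and 1 M KCl, it leaves luminal protein, some of which floats. The reason is unproven, but the amount can make β-casein look bound.

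Instead, dilute 100 µg to 250 µl in micelle-dissociating buffer: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Incubate for 30 minutes at 4°C, spin at 110,000 g for an hour, wash and float. Expect β-casein to clear. Accept the remaining αs1-casein as associated once essentially all the luminal marker, protein disulfide isomerase, appears in the supernatant.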